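A hasty reader counts every *Pseudomonas* colony that clears milk agar as a full contributor to protein digestion. Yet clearing mainly reports one secreted enzyme, and growth needs a second, which some colonies leave their neighbours to supply.

In worm embryos, certain paired gut cells normally rotate to lie above and below the gut cavity. Their nuclei can reach those positions while the cells stay put, so scoring nuclei hides failures. Both signs demand less than the outcomes they represent.

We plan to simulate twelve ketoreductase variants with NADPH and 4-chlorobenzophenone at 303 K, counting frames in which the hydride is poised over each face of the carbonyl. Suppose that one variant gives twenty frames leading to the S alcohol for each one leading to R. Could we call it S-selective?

Here too, an easy requirement stands in for a harder one that can fail separately.

| Case | Scored | Still required |
|---|---|---|
| Bacteria | Clearing | Second enzyme |
| Worm | Nuclear position | Cell rotation |
| Reductase | Poised hydride | Barrier crossing |

This carbonyl carries two aryl rings. With diaryl epoxides in epoxide hydrolase, such counts pick the major enantiomer no better than chance, apparently because decisive clashes and orbital alignment emerge only at the transition state. Suspect the same here. Unlike the biological scores, a ratio can err either way, since either pathway may be overrated.

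With these rings on the reacting carbon, an unvalidated count cannot establish S selectivity. Test it on known S- and R-selective variants. Unless it passes, compute both transition states by density functional theory in an active-site cluster of roughly 300–350 atoms. Require that model to reproduce the known preferences, and predict S only if its transition state lies lower by more than the controls' error.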